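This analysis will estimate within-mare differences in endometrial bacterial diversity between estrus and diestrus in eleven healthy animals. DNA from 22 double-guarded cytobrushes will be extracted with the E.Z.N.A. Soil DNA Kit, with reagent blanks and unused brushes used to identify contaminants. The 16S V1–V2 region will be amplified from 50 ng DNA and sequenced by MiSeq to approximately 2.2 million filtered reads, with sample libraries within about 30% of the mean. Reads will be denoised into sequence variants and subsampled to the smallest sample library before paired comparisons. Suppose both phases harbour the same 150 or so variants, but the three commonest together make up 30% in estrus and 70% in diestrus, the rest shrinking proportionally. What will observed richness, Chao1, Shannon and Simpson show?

Soil extraction and routine 16S sequencing assume plentiful bacterial template, whereas 50 ng from an endometrial brush is mostly horse DNA. Rare variants could therefore be lost before PCR. Here, the 147 minor variants average about 0.48% each in estrus and 0.20% in diestrus. Appreciable differential loss would require input near a thousand 16S copies or fewer, or a very uneven tail. Roughly 10,000 copies, needing only about 0.02% bacterial DNA, would supply twenty per average minor variant even in diestrus. Host dominance alone therefore need not change the result, and the blanks address contamination.

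Sequencing depth is also ample. Subsampling to roughly 70,000 reads leaves about 140 per average minor variant in diestrus, and even one ten times rarer should usually be detected.

Observed richness should be near 150 in both phases. Chao1 will essentially match it, since denoising leaves few singletons, and so adds no independent evidence. Shannon and Simpson diversity will both be clearly lower in diestrus. Assuming even shares within the dominant and minor groups, rough values are 4.4 versus 2.9 for Shannon (natural logarithm) and 0.97 versus 0.84 for Simpson (1 − D), reflecting reduced evenness with unchanged membership.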